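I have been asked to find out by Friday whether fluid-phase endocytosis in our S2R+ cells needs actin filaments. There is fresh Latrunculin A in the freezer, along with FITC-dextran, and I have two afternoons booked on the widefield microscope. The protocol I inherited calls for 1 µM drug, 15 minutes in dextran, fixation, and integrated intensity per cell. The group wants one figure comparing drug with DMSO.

First, I am cutting the pulse to 1 minute. These cells spit out roughly 40% of their dextran in five minutes, and latrunculin inhibits that exit as well as entry. Over 15 minutes, better retention could hide a loss of more than half the uptake.

I will use 2 mg/mL dextran and time each dish individually. If the images are dim, I will improve detection and leave the timing alone. Additional pulses of 3, 5 and 10 minutes will show whether an early deficit fades. Every dish gets 30 minutes of drug in total, including its pulse.

The second afternoon goes to efflux. I will load untreated cells for 2 hours, wash, and chase in drug or DMSO, sampling closely through the first 5 minutes. The initial fractional loss per minute gives k, and my shortest pulse should be under 0.2/k. Long loading may underestimate k, so I will also check that early control uptake is linear.

All fixed samples get 30 mM ammonium chloride, since acid-quenched FITC would look like lost dextran. My figure will show the drug-to-DMSO ratio against pulse length, beside the chase curves.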